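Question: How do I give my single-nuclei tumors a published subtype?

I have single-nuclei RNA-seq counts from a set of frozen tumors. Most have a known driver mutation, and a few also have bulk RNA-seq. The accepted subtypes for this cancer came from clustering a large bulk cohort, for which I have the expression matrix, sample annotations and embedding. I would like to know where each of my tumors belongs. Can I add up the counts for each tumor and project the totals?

Best answer: Add them up, but use only the neoplastic nuclei for your main profile. That choice matters most.

Although the reference is whole tissue, summing everything does not reliably rebuild a bulk sample. Tissue pieces differ, and cell types vary in nuclear recovery and RNA content. Normal cells can be almost absent or make up most of your nuclei, and they can drag a tumor toward reference samples rich in similar cells.

1. Identify neoplastic nuclei by markers and inferred copy-number changes. Exclude stromal, immune and adjacent normal cells, including diploid supporting cells.
2. Sum raw neoplastic counts per tumor, without integrating by patient, which can erase genotype differences. Record the neoplastic fraction and make an all-nuclei sum for comparison.
3. Quantile-normalize each set of profiles to the reference's log-scale distribution.
4. Fit each reference gene against batch and driver genotype, giving zero weight to samples of unknown genotype or dominated by normal tissue. Across your tumors of known genotype, compute offset = mean(observed expression − reference expectation for that genotype). Subtract each gene's offset from every profile in that set.
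5. Keep the variable genes that defined the clusters. Impute missing ones from the mean of about 15 nearest bulk samples by cosine distance.
6. Center genes consistently with the reference, project into its fixed embedding, and take the subtype from labeled neighbors.

If the two profiles disagree, favor the neoplastic call and see which normal cells were abundant. Resample tumors with few neoplastic nuclei and leave unstable calls unassigned. A cluster defined by adjacent normal tissue represents contamination.

Results are mixed across labs, so use your bulk pairs to check which construction works better, especially if the subtypes rest mainly on stromal or immune expression. Check markers and centroid correlations too. Genotype agreement is not fully independent evidence, because genotype informed the correction.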